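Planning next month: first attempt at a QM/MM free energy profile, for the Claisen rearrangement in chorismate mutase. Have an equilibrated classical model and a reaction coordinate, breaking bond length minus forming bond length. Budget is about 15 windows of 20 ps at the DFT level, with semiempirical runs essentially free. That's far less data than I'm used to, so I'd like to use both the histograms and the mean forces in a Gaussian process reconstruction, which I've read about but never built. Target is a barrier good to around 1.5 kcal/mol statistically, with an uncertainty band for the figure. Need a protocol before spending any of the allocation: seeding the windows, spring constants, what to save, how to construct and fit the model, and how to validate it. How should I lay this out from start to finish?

I'd rehearse everything semiempirically, then build the DFT profile from mean forces first, adding histograms last because they usually contribute less in short runs. Your target is realistic.

1. Start with the substrate as the QM region, electrostatically embedded. Compare DFTB3 or PM6 with your functional along a scan. Prefer a hybrid, since GGAs underestimate this barrier.

2. Run dense semiempirical windows from about −2 to +2 Å, 100 ps or more each, seeded in both directions. Check the chair conformation and active-site arginine contacts.

3. Place 13 DFT windows from just beyond the reactant minimum to past the transition state, about 0.2 Å apart, reserving two for repairs. Seed from equilibrated semiempirical snapshots.

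4. With a bias of ½k(ξ − ξ₀)², use k around 100 kcal/mol/Å², rising to 200 to 300 near the barrier. Check your code's factor of two. Use 0.5 to 1 fs steps and discard 2 to 5 ps.

5. Save both distances every step, coordinates every 20 fs, and restarts.

6. Estimate each gradient as k(ξ₀ − mean ξ), located at mean ξ, with block-averaged errors. Around 2 kcal/mol/Å per window gives roughly 1.2 kcal/mol on the barrier, so check this after 5 ps of production.

7. Use a squared exponential kernel, differentiated for gradient observations, starting with a 0.5 Å length scale and 15 kcal/mol amplitude. Stecher, Bernstein and Csányi (JCTC, 2014) give the construction. Infer both parameters together with a noise variance shared by all gradients. Noise fixed at your measured errors leaves no room for kernel mismatch, so the length scale can collapse to chase scatter.

8. Add three to five bins per window, with the bias removed, an unknown offset per window, and a second inferred noise variance. Block bootstrap bins and forces together for their covariance, or you'll count the data twice, and add the inferred variances to its diagonal.

9. Sample the kernel and noise parameters with broad priors on their logarithms, since optimizing understates uncertainty with sparse data. Draw posterior curves across those samples, zero each at its reactant minimum, and extract the band and barrier distribution.

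10. Validate on semiempirical subsets matching your DFT budget, checking that 95 percent intervals cover the converged barrier about that often. Fixed noise may suffice if the kernel fits well, so test both here. For DFT, compare halves and plain umbrella integration.

If the errors stay too large, fit the smoother DFT minus semiempirical difference, using the converged cheap profile as your prior mean.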